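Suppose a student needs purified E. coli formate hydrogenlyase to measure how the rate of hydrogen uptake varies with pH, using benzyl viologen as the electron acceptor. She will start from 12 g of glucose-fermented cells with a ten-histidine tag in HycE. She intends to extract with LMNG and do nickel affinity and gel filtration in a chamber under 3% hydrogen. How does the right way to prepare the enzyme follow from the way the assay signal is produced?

Keep the whole purification anaerobic, as she intends. The reason follows from the path of the electrons.

Hydrogen is oxidized at the [NiFe] site of HycE, and its electrons pass through iron–sulfur clusters to the dye, which changes colour. The rate per milligram therefore depends on the fraction of complexes with a working hydrogenase. Formate plays no part, and the formate dehydrogenase subunit, FdhF, is not required.

Now consider what each atmosphere delivers. Anaerobic purification under hydrogen gives high uptake activity but removes essentially all FdhF. Air retains some FdhF, but the [NiFe] site and proximal cluster are impaired, most likely by oxygen, and uptake is roughly 20-fold lower. Air is the right choice when the object is to see how FdhF attaches. Her signal runs from hydrogen to dye, so retaining FdhF offers nothing she needs and would cost most of her activity.

The usual procedure follows.

1. Degas the buffers and equilibrate them in the chamber for over 24 hours. Hold oxygen below 1 ppm.
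2. Resuspend the cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, with 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors.
3. Lyse by two passes at 1.8 kbar. Clear at 4,000g for 15 minutes and pellet membranes at 100,000g for an hour, keeping samples sealed whenever they leave the chamber.
4. Extract for an hour with 0.5% LMNG, and include 0.005% in later buffers.
5. Load a 5 mL nickel column at 50 mM imidazole, wash with six column volumes, and run a gradient to 1 M, collecting at 70–300 mM.
6. Concentrate to 2–4 mg/mL, gel-filter, and keep the earlier main peak, which has the membrane subunits.

A missing 80 kDa FdhF band is no reason to reject this material. She should go ahead in the chamber and run her pH series on that peak.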